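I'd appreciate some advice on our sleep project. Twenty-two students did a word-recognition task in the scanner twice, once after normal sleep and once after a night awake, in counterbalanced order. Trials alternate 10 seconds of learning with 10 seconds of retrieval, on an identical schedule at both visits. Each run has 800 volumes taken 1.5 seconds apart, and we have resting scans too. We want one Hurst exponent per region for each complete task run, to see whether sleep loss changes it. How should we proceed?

You can use standard detrended fluctuation analysis on the runs as recorded.

Designs with brief learning and retrieval periods need extra care when someone wants an exponent for each phase. Extracting those periods and stitching them together usually pushes the estimate up, towards that of rest treated similarly, and the intact run stops being a fair comparator. You want one value for the complete run, however. Your volumes keep their original neighbours, so you have no need for a segmented resting reference.

1. Preprocess both visits identically, including filtering and nuisance regression. Inspect head motion, since tired people often move more.
2. Subtract the mean from each region's 800-point signal and accumulate the result into a profile.
3. Choose logarithmically spaced window sizes, starting with roughly 10 to 150 volumes. At each size s, fit and subtract a quadratic in every window of the profile. Square the residuals, average them and take the square root to obtain F(s).
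4. Plot log F against log s and choose a stretch that is straight for both visits. Look carefully, because a regular trial cycle can bend the curve. The slope over that shared stretch is H.
5. Scramble the time points of some series and repeat the calculation. You should get values close to 0.5.
6. For each student and region, subtract the rested exponent from the sleep-deprived one. Test these paired differences, correct for the number of regions, and check whether they track differences in motion.

The trial rhythm contributes to a whole-run exponent, but your schedule is the same on both days, so the comparison is fair. Describe any difference as a change in signal persistence across the task as a whole. If you also want to know whether sleep loss affects rest, put the intact resting scans through the same steps.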